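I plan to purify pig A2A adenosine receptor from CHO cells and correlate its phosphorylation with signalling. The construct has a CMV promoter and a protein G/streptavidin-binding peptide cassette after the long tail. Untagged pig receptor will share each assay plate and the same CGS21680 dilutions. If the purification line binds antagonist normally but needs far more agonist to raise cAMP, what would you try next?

Best answer. Degraded agonist is everyone's first guess, but it would affect both lines, since they share dilutions. The more telling detail is that one protein has been enlarged for the experimenter's convenience. Added material can spoil an interaction even when the group responsible is chemically untouched. Proteomics labs meet this when labelling peptides for quantification: the phosphates remain intact, yet the peptides can be captured less efficiently on phosphate-binding tips, and high purity hides the loss.

Your intact binding pocket likewise says little about the cytoplasmic face, where the cassette may crowd Gs. You could end up describing phosphorylation on a handicapped receptor as typical of the pig protein.

For human A2A in HEK293 cells, this C-terminal cassette makes agonist about 20-fold less potent while antagonist affinity is preserved, so a long tail is not necessarily a safe site. The N-terminal version responds like wild type, although that end is short and lacks a signal peptide. Pig receptor in CHO cells needs its own test. Build protein G domains, TEV site and streptavidin-binding peptide ahead of the complete receptor. Compare both placements with untagged receptor, using about three clones each, similar Bmax and full cAMP curves. If placement is responsible, the new version should recover the untagged EC50 with a comparable maximum.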